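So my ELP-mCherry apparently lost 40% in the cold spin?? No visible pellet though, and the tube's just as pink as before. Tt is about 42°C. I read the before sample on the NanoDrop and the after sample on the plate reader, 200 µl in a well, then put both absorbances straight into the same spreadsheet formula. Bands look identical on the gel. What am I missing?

You're missing the path length, and your protein is almost certainly all there. The NanoDrop normally reports protein absorbance scaled to 1 cm, whereas 200 µl in a standard 96-well plate is only about 0.6 cm deep. The same solution therefore reads about 40% lower, which matches your apparent loss. The unchanged colour and gel bands agree, and with a Tt of 42°C the fusion should stay dissolved in the cold.

1. Subtract a 200 µl buffer blank from the plate reading, then divide by 0.6 for an approximate correction.
2. Confirm by reading the after sample on the NanoDrop, with the same wavelength and settings as before. Compare concentration times volume if the volume changed.
3. To keep using the plate reader, turn on its path length correction, or read one sample on both instruments and use the ratio as your factor for that plate type and volume.

For tracking this construct, 587 nm is handy because it picks out mature mCherry, ignores most contaminants and works in ordinary clear plates, whereas 280 nm needs UV-transparent ones. A small real drop in A280 after a cold spin can simply be contaminants leaving. Add a path length column to the spreadsheet and carry on with the prep.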